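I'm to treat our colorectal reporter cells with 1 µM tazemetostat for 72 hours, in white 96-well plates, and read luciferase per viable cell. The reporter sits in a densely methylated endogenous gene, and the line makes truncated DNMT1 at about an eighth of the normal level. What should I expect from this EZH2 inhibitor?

Slower growth could dim the wells, but reading per viable cell covers that. I'm less comfortable judging a shortened protein by just one of its duties. Functions share structure, so a change often costs more than was intended. Mutating a yeast lipid pump's catalytic aspartate to stop it also slashes the yield of both subunits, possibly by loosening their association.

DNMT1's other duty is bringing in histone-modifying repressors, and this remnant probably does that badly. If I predicted a flat response from the dense methylation, I'd guess too low, then mistake the rise for demethylation.

Retained methylation doesn't guarantee intact silencing in this hypomorph. I should expect roughly tenfold induction or more, below what a DNMT1 inhibitor gives, with methylation unchanged and a much smaller rise in parental cells. I'll run dose series in both lines, divide each by its own vehicle signal, and bisulfite-sequence the treated promoter.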